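When does a label become a treatment? Cell biologists stain mitochondria with MitoTracker Green to measure how much room they occupy. But the dye can depress one of their respiratory enzymes, perhaps by attaching to sulphur-containing groups, and washing the cells doesn't prevent the underestimate.

Researchers filming fat cells in fly pupae face something similar. GMA-GFP, a fluorescent marker of the cell's actin skeleton, gives normal-looking pictures while changing how fast the cells travel. Nobody knows why. In each case, a convincing image comes from a specimen that labelling has altered.

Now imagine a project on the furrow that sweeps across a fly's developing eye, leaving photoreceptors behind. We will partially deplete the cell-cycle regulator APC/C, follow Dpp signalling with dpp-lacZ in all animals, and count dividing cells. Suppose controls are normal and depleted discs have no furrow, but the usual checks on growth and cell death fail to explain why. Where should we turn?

Turn to the ingredient that every animal received. The reporter occupies the same position as the dye and the actin marker, and the missing furrow may be partly its doing. Further searches could be spent explaining a defect that the knockdown alone never causes.

There is one difference. Those labels betray themselves when healthy cells are measured with and without them. Healthy eye discs tolerate dpp-lacZ, yet after partial APC/C depletion it can change a furrow that progresses badly into one that never begins. Its extra regulatory DNA might interfere with Dpp's self-activation, but that is untested, and the insertion site or genetic background could be responsible.

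The next experiment therefore needs four groups at one temperature: controls and knockdowns, each with and without the reporter. Compare them by furrow shape and the neuronal marker Elav. Let reporter-free knockdowns define the defect, with photoreceptors at the middle of the rear edge showing that the furrow started. Then measure signalling in reporter-free tissue with an antibody to phospho-Mad.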